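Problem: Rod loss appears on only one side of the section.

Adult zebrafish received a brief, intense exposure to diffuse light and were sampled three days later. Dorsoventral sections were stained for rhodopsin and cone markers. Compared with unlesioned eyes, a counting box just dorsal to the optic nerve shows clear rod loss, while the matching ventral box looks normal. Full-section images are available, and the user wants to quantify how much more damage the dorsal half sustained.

Both boxes are positioned from the optic nerve, which in zebrafish lies inside the ventral half. Rod and red/green cone damage forms a narrow horizontal band that can pass above the nerve while remaining mostly below the retina's center. The "dorsal" box may therefore be sampling a mainly ventral lesion. Larger boxes or length normalization will not correct this, so remeasure the images as follows.

1. Trace the entire curve of the retina, starting at the ventral margin. Call its length L and divide the halves at L/2. Note the nerve's position for reference.
2. For each subtype, record the distances along the trace to the lesion's ventral border, a, and dorsal border, b. UV cone lesions end sharply. Rod loss is graded, so apply one cutoff throughout, such as a reduction of at least 50% in rhodopsin signal relative to the same position in unlesioned eyes.
3. Compute ventral extent as max(0, min(b, L/2) − a) and dorsal extent as max(0, b − max(a, L/2)). Divide each by L/2 and multiply by 100.
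4. Repeat on matched anterior, central and posterior sections where available, including those without the nerve. Compare halves within each fish, one subtype at a time, since subtypes can skew in opposite directions.
5. If severity matters, count cells at set distances from the midpoint. Extent does not tell you what fraction died.
6. Plot the borders, nerve and midpoint together. Report damage between the two landmarks, because it changes sides with the convention. Move the midpoint each way by your tracing error and check whether the conclusion holds.

The original counts remain usable if labeled "dorsal to the nerve" and "ventral to the nerve." Let your measurements decide the direction of any bias, because pigmentation, lamp and exposure time may alter it. Lesion position alone does not show that the cells there are intrinsically more vulnerable.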